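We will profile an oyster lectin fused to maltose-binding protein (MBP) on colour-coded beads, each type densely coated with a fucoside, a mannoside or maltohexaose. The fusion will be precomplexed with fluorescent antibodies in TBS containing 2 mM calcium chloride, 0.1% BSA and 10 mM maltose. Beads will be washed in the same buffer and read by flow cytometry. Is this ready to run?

Loss of a required metal is the obvious concern, but calcium is present throughout.

I am less comfortable with using a free sugar to outcompete a stronger, tethered one. Filling a site in solution doesn't ensure that it stays off a crowded surface, where linked proteins probably gain from holding on together.

Here the tag could stay on the maltohexaose beads, and you would credit the oyster lectin with α-glucan recognition. On printed arrays, 10 mM maltose can leave MBP on maltodextrins, whereas maltotriose, binding about six times more tightly, removes those signals. For beads in TBS this is a suspicion, so run a pilot first.

Test MBP alone, matching molarity and antibodies, with no sugar, with maltose, and with maltotriose at 10 mM during binding and 1 mM in washes. Maltohexaose beads should be bright without sugar and fall to background under an adequate block. If maltotriose achieves that, adopt it, and test any real α-glucan binding with a different tag.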